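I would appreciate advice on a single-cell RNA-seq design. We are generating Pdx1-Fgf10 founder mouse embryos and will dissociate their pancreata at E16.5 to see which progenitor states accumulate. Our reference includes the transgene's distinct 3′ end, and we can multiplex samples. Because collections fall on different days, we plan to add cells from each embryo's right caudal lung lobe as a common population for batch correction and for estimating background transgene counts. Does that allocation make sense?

Transgene counts in such data come from ambient RNA, doublets and cells that really express the construct, and with your cargo the last group can include lung cells. Pdx1 is weakly active in lung around E12.5 and normally fades soon afterward. FGF10 appears to maintain and multiply those early cells, and its secretion alters the surrounding tissue. Budget for malformed lungs in about half of founders. Your design could therefore subtract real expression as background and remove real biology as a batch effect.

First, put nontransgenic littermate cells in every run, and use them for alignment and background estimates. Transgenic lobes that appear normal may still bear the effects of earlier exposure.

Second, treat lung as an experimental tissue and give each of the five lobes its own sample barcode. The change can be confined to one lobe, so the caudal lobe cannot speak for the others. Before dissociation, photograph each and score enlargement and wide spacing of terminal branches.

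Third, keep stomach, duodenum and any other foregut organ whose receptors or knockout phenotype suggest FGF10 responsiveness. Check wild-type buds for faint PDX1 by sensitive staining. A zero in a late-stage atlas is insufficient grounds to exclude an organ.

Fourth, reserve part of every lobe for transgene-specific RT-PCR and for in situ hybridization at multiple levels. Strong producers may sit in small clusters that cell capture misses, while many other cells respond to the protein. Co-stain for FGF10 and PDX1, and look in your counts for lung epithelium retaining endogenous Pdx1.

Fifth, summarize by independent founder, since recurrence is what separates a construct effect from an insertion effect. For n founders and frequency p, the probability of catching at least one is 1 − (1 − p)^n, so five give about 97% at one half.

That frequency rests on limited evidence and concerns anatomy, so your transcript detection rate may differ. Retained PDX1 would support the maintenance explanation without excluding repressor elements missing from the promoter.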